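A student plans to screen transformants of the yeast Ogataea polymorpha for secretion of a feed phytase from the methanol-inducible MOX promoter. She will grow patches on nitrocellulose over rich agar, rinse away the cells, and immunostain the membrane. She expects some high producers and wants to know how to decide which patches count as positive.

**Can she assume that a methanol-free replica shows only background?**

No. In Pichia, a strong AOX1-driven albumin secretor stains as darkly on buffered complex agar without added methanol as with 1%. In her yeast, that is a risk to check.

**What should she score against?**

She should grow an empty-vector strain on each membrane and count only patches darker than it.

**When may she use methanol omission as a control?**

She should use it only once her producers prove no darker than the empty-vector strain on a sealed, methanol-free plate incubated away from methanol vapor.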